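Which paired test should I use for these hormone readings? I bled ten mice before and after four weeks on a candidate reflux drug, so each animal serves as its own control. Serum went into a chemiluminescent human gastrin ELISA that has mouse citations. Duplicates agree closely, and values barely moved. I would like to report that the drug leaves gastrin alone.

First run serum from several mice known to have high gastrin beside matched normal serum. Even a human kit with mouse citations can miss a real elevation, and pairing cannot repair that. Keep spike and dilution checks, although neither proves recognition of mouse gastrin. The control ratio, exp(mean ln high − mean ln normal), should be near its expected size. If it is flat or badly compressed, remeasure with a mouse-validated radioimmunoassay. If it holds, use a paired t-test on your logged values. Evidence of such failures is sparse, so your kit may pass.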